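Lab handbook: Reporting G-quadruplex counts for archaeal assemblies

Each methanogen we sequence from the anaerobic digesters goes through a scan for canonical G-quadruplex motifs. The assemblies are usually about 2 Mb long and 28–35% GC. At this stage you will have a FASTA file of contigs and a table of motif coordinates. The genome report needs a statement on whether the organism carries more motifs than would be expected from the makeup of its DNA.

The answer depends chiefly on how far you let bases move during randomization. G-rich patches generate many motifs by chance, and dispersing those patches makes an ordinary count look excessive.

1. Shuffle each whole contig 1,000 times, preserving dinucleotides. This provides a baseline for comparison.

2. Make another 1,000 genomes by shuffling within non-overlapping 1-kb windows, again preserving dinucleotides. Rejoin the windows in order before scanning. **Base the report on this set**, because it keeps patches in place.

3. Repeat with 200-bp windows to check sensitivity. Small windows can absorb real signal, since a motif supplies its own guanines.

4. Scan both strands of every sequence with identical settings so that counts are comparable. For each null, calculate p = (1 + shuffles with at least the observed count)/1,001.

5. Record raw counts and log2((observed + 0.5)/(null mean + 0.5)), because plain ratios swing wildly at tiny expectations. Do not substitute length × (GC/2)^12 for the null mean, as its error changes with GC content.

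6. Mask the motifs and measure the density of runs of three or more guanines in 200-bp bins out to 1 kb. Divide by the genome average. Values well above one reveal patches that the baseline ignores.

7. Count each recurring motif sequence once and retest, because copies of one repeat can account for an excess.

8. Before suggesting selection, align orthologous regions from close relatives. Check whether guanine runs stay intact more often inside motifs than elsewhere in those regions, since abundance alone cannot show this.

In low-GC bacteria, expect most baseline enrichments to vanish at step 2. The evidence for archaea is thin, and 1 kb is not a proven optimum, so inspect steps 3 and 6 for every assembly. Describe a vanished excess as shared with the surrounding sequence. It leaves function open, and none of these steps measures folding in cells.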